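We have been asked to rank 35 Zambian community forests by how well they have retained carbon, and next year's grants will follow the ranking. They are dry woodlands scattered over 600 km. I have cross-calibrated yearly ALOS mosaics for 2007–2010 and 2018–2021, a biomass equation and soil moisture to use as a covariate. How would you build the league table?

Secure the change map first, or your ranking may reward whichever satellite path a forest occupies. Your covariate may miss path offsets, probably partly because the provider has already altered them.

Compute annual percentage change for every early–late year combination. Across sliding regional windows, group pixels by days between acquisitions. Mark groups beyond the local 10th–90th percentiles in their quartiles or wooded share above median change. Reject areas marked in most windows, and composite each period with years weighted by retained combinations. Once seams have faded, rank biomass change, reporting uncertainty alongside it.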